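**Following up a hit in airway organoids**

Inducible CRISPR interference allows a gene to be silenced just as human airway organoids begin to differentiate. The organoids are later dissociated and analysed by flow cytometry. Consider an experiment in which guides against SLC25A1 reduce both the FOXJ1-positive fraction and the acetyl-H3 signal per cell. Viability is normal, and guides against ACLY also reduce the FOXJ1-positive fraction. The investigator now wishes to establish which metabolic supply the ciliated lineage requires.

Begin by replenishing the interrupted pathway. Transduce the basal cells with SLC13A5 before embedding them, because they have little capacity to import citrate. At induction, divide them between plain and citrate-supplemented medium, and assay washed cells to verify uptake. Partial recovery that requires both transporter and supplement is the expected pattern. In parallel, compare wild-type SLC25A1 with transport-dead R282H at similar abundance.

Supplying acetate through ACSS2 looks simpler, but in export-deficient airway cells the enzyme can raise overall acetyl-CoA while the bypass drives ciliation lower still. Changing the silencing method or the instrument does not make the sources interchangeable. Functionally separate pools are the favoured explanation, although injury from overexpression has not been excluded. To measure the effect in organoids, test all four combinations of enzyme and acetate under both targeting and non-targeting guides, accounting for acetate in the base medium.

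A brighter acetyl-H3 signal does not establish rescue, since it sums the entire nucleus. Require early recovery of accessibility and H3K27 acetylation at FOXJ1, followed by more ciliated cells. Include a goblet marker to reveal broader failure of differentiation.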